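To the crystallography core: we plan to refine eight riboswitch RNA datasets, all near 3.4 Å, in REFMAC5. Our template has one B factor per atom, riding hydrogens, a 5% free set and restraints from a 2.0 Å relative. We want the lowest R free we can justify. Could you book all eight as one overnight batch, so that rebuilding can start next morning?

Before we book it, one item in the template is of the sort that gets included because it gives the fit nothing more to adjust. Such items still change the calculation, so they can help or harm, and a batch repeats the choice in every job.

Yours is the hydrogens. With proteins at worse than 3 Å, they usually raise R free in REFMAC5 by about half a percentage point, for reasons unknown. For RNA this is only a suspicion, but all eight models could score slightly worse than they need to, with no odd one out to alert you.

Please allow a pilot slot first. We will refine two datasets with and without hydrogens, keeping the starting models and free reflections fixed. If RNA behaves like protein, R free should be lower without them. Unless the pilot favours keeping them, the batch will use MAKE HYDROGEN NO.

We will also borrow the rest of the protein procedure, leaving X-ray weighting automatic. Book two consecutive jobs per dataset: 40 cycles restrained to the relative, then 20 with jelly-body restraints alone at sigma 0.01.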